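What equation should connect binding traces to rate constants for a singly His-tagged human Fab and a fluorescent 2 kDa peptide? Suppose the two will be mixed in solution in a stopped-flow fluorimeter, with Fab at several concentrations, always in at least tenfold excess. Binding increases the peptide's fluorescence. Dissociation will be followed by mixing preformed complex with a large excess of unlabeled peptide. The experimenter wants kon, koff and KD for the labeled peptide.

Start with what generates the signal. In SPR on anti-His chips, some singly tagged Fabs give association curves that turn downward at high antigen concentrations, requiring trimming and separate fits. Here the partners are in solution, with no chip to lose Fab from and no reference surface to collect peptide, so ordinary mass action applies.

Let P be total labeled peptide, X the complex, and C the effectively constant Fab concentration. Then

dX/dt = kon × C × (P − X) − koff × X.

Integrating from X = 0 gives

X = Xeq × (1 − exp(−kobs × t)),

where kobs = kon × C + koff and Xeq = P × kon × C/kobs.

During the chase, unlabeled peptide prevents rebinding, so the starting complex X0 decays as

X = X0 × exp(−koff × t).

Fluorescence equals a baseline plus a term proportional to X, so the same two constants govern every trace. Fit all the complete association and chase curves globally with shared kon and koff, and calculate KD = koff/kon.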